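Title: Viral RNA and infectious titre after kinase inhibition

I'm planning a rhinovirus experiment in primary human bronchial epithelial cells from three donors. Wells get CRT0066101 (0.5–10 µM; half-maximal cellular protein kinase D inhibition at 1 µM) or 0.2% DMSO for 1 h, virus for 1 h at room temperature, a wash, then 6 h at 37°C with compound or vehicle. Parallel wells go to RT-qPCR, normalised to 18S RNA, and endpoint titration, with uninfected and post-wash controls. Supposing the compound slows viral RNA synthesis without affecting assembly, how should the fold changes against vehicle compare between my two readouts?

I start from what each assay counts. RT-qPCR counts viral RNA whether packaged or not, while titration counts infectious particles. If the compound leaves the fraction of RNA that becomes infectious virus unchanged, that fraction cancels against vehicle, and a tenfold fall in new RNA gives about a tenfold fall in new virus. Packaging lags synthesis, so an early harvest could exaggerate the titre effect somewhat, but rhinovirus packaging is closely coupled to replication.

What might not cancel is the inoculum, because it adds to both signals. Input RNA can persist after uncoating, whereas uncoated virus loses infectivity, so the two backgrounds differ. As a rough illustration, if input supplies 10% of the vehicle RNA signal, a true tenfold inhibition looks about fivefold. At 1%, it still looks ninefold. The post-wash controls will show how close I am to that floor, although I would treat them as approximate upper limits, since input decays over six hours.

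I also wonder about cell death, because RNA is normalised to 18S while titre is per well. Losing half the cells could halve the titre with little change in normalised RNA. But mimicking a tenfold effect would take extensive damage within about eight hours, which seems unlikely near 1 µM. It is more conceivable at 10 µM, where cell appearance, RNA recovery and a parallel viability reading should reveal it.

I would therefore expect both readouts to fall with dose by roughly the same factor, provided the signals remain well above input. Differences of two- to threefold are within the usual resolution of endpoint titration, and the RNA curve may flatten first at high doses. I would compare log fold changes within each donor, and suspect an additional effect on assembly or infectivity only if titre consistently fell much further while RNA remained clear of its background.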